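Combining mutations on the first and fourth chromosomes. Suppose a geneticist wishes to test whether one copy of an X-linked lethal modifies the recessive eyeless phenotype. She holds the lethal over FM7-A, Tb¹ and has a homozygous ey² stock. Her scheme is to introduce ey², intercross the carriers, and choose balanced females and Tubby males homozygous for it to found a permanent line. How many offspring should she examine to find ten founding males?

The decisive detail is the name FM7-A, because this balancer comes in two separable pieces. Ts(1) bears Bar and Tubby. Ts(4) is a complete, unmarked fourth chromosome joined to the rDNA and roughly 25–30 X-tip genes. A balancer male carrying eyeless is thus Ts(1)/Y; Ts(4)/ey², and replacing Ts(4) with another ey² chromosome kills him. Although a Punnett square suggests examining forty Tubby males, essentially none will be the desired founder. Homozygous balancer females do appear, which can make the scheme seem close to success.

The remedy is to exchange balancers first:

1. Mate lethal/FM7-A virgins to fluorescent FM7c males and retain non-Tubby daughters.
2. Cross these to ey² males, and recover FM7c sons carrying ey².
3. Mate those sons to lethal/FM7c virgins, then breed from carriers to obtain ey² homozygotes of both sexes. This also eliminates any hidden Ts(4).

If Tubby must be retained, the free duplication Dp(1;f)1187 can supply the X tip and rescue the males. Routine X balancing with FM7-A needs neither measure.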